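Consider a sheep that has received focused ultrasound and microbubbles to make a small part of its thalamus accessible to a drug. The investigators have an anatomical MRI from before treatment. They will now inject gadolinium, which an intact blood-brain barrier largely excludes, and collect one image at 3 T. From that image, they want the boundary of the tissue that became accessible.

A voxel's brightness is roughly a sum:

Signal ≈ native tissue signal + leakage enhancement + blood signal.

Only the middle term marks the opening. To recognize it in one image, we need the first term nearly uniform and the last small.

MPRAGE deliberately makes the first term vary between tissues, obscuring weak enhancement. FLASH makes it more uniform, but the last term remains large because blood also carries gadolinium.

T1 weighting alone therefore cannot separate the two pools. Motion can, since flowing spins lose coherence over a train of refocusing pulses while stationary spins are refocused. A short TR and TE preserve the T1 weighting.

This leads to T1-weighted 3D variable-flip-angle turbo spin echo, or T1-SPACE. Begin near TR 700 ms and TE 6.4 ms, register to the anatomy, and outline beam-path enhancement absent from the opposite hemisphere. Exclude slow veins and choroid plexus, which can remain bright.

The result describes extent, not permeability. Practical results are inconsistent across laboratories, and these settings come from macaques, so test vessel suppression and leak visibility against gradient echo in your sheep.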